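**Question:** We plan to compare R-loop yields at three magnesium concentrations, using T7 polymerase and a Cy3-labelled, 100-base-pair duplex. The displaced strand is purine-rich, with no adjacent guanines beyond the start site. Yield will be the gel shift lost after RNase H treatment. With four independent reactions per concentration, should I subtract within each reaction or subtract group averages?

**Best answer:** Either calculation assumes that every form of the target answers to one probe, since any that doesn't will drop out of the total. In hybrid fruit flies, an antibody recognising only one parent's marker protein makes regions containing germ cells look vacant.

The counterpart here would be an R-loop whose displaced strand folds into a stable G-quadruplex. These can partly survive mild digestion, though reports conflict, so such templates call for a resistance check and counting verified bands undigested. But that fold needs repeated runs of guanine, which your strand lacks.

RNase H sensitivity is therefore a reasonable criterion. Split each reaction, express the shift as a fraction of each lane, and subtract digested from undigested within the pair. Report the mean and spread of the four differences at each concentration.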